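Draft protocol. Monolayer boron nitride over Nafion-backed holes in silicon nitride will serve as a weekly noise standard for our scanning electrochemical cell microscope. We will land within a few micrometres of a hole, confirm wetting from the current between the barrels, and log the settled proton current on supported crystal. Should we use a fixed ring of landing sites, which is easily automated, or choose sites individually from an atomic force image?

Comments. Failed contact could give a deceptively quiet reading, but the barrel current already guards against that. What remains is the assumption that a permeable covering is electrically dead wherever it overlies solid material. Where the covering stands clear, charge can pass through it and run underneath to a nearby opening.

A ring around a hole intersects any wrinkle that extends far enough outwards. Landings on one could add sample current to the noise figure, and slight positioning changes would make a healthy instrument seem erratic.

Choose sites individually. Wrinkles leading to a polymer-backed hole can conduct over undamaged substrate, probably by way of trapped water. Evidence is limited and their reach is unknown, so widening the ring is no guarantee.

1. Map height and adhesion after applying Nafion, including adjacent holes.
2. Trace all ridges, expecting heights of a few nanometres.
3. Select flat supported sites where the whole meniscus clears ridges and rims, and expect roughly 10 fA.
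4. If a site reads high, look for a wrinkle linking it to any hole before blaming leakage or the electronics.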